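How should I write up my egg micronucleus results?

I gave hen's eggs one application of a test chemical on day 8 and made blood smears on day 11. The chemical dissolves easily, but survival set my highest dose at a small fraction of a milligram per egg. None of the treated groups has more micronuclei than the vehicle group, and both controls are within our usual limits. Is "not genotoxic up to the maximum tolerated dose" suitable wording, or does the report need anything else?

It needs another experiment. When a chemical is strongly toxic below 1 mg/egg without raising micronuclei, it may be killing day-8 embryos before a detectable dose is reached. Working controls cannot exclude that. Retest with one application on day 9, when the tolerated dose can be about two to ten times higher.

Begin with new range-finding on day 9. This is the crucial part, because the purpose of waiting is to give more. Go past ten times your previous limit if the chemical stays dissolved. The new top dose must leave at least 40% viability and cannot exceed 100 mg/egg.

Next, apply three or more doses up to that limit onto the inner shell membrane, alongside solvent and positive controls. Start toxic groups with as many as 18 eggs. Collect blood on day 11 as before, and read 1,000 erythrocytes per egg from six viable eggs in every group.

Convert each egg's count x to √x + √(x+1), and then average. Using historical data on the same scale, accept the run only if the solvent mean is at most two standard deviations above its historical mean and the positive control is at most two below its own.

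Look for a treated mean above the historical solvent mean plus four standard deviations, or a one-sided umbrella Williams test with P < 0.05. Before calling either a positive, confirm that the increase lies beyond the historical range and is dose-dependent or reproducible. If a valid retest shows nothing, report a negative and state both schedules.

Don't replace this with daily applications on days 8 to 10, since a larger cumulative dose has not been shown to improve detection. Also be aware that the day-9 approach has been checked with only a handful of chemicals. Comparing your two range-finders will tell you how much tolerance you actually gained.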